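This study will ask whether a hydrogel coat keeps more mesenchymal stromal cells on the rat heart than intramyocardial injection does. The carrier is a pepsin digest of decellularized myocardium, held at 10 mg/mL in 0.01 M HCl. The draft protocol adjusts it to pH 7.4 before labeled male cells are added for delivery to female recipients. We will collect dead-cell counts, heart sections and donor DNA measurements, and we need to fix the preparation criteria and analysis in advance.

The pH adjustment will stay. Neutralizing in advance is harmful with PuraMatrix, a synthetic peptide that aggregates when NaOH is added and probably must finish assembling on the heart to hold. Our carrier is a collagen-rich tissue digest. Neutralization stops the pepsin and allows the digest to gel on warming, so the standard preparation applies.

1. For each batch, we will combine 300 µL digest, 30 µL of 0.1 M NaOH and 33 µL of 10× phosphate-buffered saline on ice. We will confirm a pH near 7.4, then add cells and cold saline to 500 µL, giving 6 mg/mL matrix.

2. We will warm a sample to 37 °C and record its setting time. Batches that fail to set will be rejected before surgery, and all rejections will be reported.

3. We will calculate viability as live cells divided by total cells at 10 and 60 minutes, alongside cells from the same harvest held in saline. Independent preparations will count as replicates.

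4. Animals will be randomized to coating or injection with equal cell doses. Coats will be allowed to set before chest closure, and hearts will be collected one hour after delivery.

5. An analyst blinded to group will estimate donor cell number by quantitative PCR for a male-specific gene, using standards made from known numbers of donor cells in female heart tissue. Retention will equal that estimate divided by the delivered dose.

6. The primary result will be the difference in mean retention, with a 95% Welch confidence interval. Each animal will contribute one value, with technical replicates averaged.

7. Separate hearts will be sectioned to locate the labeled cells, because setting in a tube does not establish attachment to moving tissue. Viability will be reported beside retention, since dead cells can also contribute DNA.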